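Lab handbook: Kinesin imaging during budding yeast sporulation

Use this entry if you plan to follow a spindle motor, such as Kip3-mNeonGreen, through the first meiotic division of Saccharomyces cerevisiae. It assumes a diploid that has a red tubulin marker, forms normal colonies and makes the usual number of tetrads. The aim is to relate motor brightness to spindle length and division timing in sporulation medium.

1. **Prepare a matching diploid with the motor untagged.** Healthy colonies and tetrads cannot vouch for a spindle. In fission yeast, 3×GFP on the motor Pkl1 extends meiosis I metaphase and shortens its spindle, yet growth, spore counts and mitotic spindle dynamics appear normal. That finding doesn't tell us how tagged Kip3 behaves, but a similar effect would pass into your results as normal biology.
2. **Film about 20 meiotic cells of each strain.** Keep the sporulation medium, tubulin marker and imaging identical, so that differences point to the tag.
3. **Compare length and duration within assembly, metaphase and anaphase.** Totals can conceal a change in one phase.
4. **Score collapsed spindles and protruding microtubules.** Use about 100 cells per strain if infrequent faults matter, because 20 can miss a one-in-ten defect.
5. **Act on the comparison.** If both strains look odd, examine the medium, the marker and whether the feature is normal in meiosis. If neither does, proceed. If only the tagged strain does, try another tag and repeat these steps, or confine measurements to the phases that agree.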